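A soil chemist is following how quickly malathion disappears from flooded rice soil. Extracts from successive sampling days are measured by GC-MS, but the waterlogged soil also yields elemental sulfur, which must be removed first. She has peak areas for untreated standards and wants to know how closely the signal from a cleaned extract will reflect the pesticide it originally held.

Peak area, divided by that of an internal standard added after cleanup, tracks surviving pesticide. Therefore, percentage recovery equals 100 × treated ratio / untreated ratio.

Copper reacts at its surface, and area per gram varies inversely with diameter. Powder's severe malathion losses therefore need not apply to granules, although this explanation remains unproven.

Accordingly, use 10–40 mesh copper, activated in concentrated hydrochloric acid and washed three times apiece with ultrapure water, methanol, then dichloromethane. Dose until additions remain untarnished, and refrigerate overnight. Expect only about 10–15% loss in solvent, and measure it separately in spiked soil extract.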